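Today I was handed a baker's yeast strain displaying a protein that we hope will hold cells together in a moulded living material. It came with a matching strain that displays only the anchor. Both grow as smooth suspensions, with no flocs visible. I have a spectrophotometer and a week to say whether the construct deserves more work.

Most people would start by timing sedimentation, but that could miss cells that grip only when pressed together. I'll also centrifuge equal amounts of both strains, leave pellets and liquid untouched, and roll the tubes gently at the same speed. Rising OD near the top will track release, and a smaller area under that curve across three independent runs would suggest cohesion. I'll resuspend only at the end, to check that totals match. I can't assume bacterial settings suit yeast, so I'll first confirm that the control disperses gradually and freed cells stay suspended.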